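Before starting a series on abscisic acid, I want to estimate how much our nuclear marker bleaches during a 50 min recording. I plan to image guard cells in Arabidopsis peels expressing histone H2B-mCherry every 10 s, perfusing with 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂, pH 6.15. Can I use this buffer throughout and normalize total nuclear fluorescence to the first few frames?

Your signal comes from mCherry attached to chromatin, and it fades as illumination bleaches the fluorophore. Buffer containing 20 µM CaCl₂ causes baseline trouble when these nuclei are imaged with a Ca²⁺ sensor such as NLS-R-GECO1, because their Ca²⁺ fluctuates even before hormone treatment. H2B-mCherry does not sense Ca²⁺, so those fluctuations do not register, however they start.

Keep your buffer throughout. Subtract the image background, divide each nucleus's fluorescence by its mean in the first few frames, and report the fraction lost at 50 min.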